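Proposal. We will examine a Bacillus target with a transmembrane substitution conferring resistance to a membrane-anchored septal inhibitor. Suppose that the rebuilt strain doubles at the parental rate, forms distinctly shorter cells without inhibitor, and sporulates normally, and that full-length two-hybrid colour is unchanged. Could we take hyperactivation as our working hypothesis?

Review. This resembles an argument that can fail, in which an unaltered reporter signal is the sole reason for dismissing lost binding. For reasons not understood, helix substitutions can abolish septal recruitment while sparing full-length colour, making a target of ordinary activity seem hyperactive.

The mistake depends on having no separate evidence of activation. Here the cells would be short at a normal growth rate with no inhibitor present. Failure to recruit an absent protein cannot explain that, and shortness is typical of hyperactive division mutants.

I would therefore accept the working hypothesis. Cite the length distributions as its basis, report the two-hybrid as a qualitative observation, and proceed with the activation experiments.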